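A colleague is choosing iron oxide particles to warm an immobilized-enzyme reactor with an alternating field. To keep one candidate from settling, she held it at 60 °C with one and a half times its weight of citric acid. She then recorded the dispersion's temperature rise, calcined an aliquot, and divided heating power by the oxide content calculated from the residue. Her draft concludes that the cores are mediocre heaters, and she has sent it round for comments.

The conclusion is premature because calcination also turns dissolved iron and ultrasmall fragments into weighable oxide. After this acid treatment, those nearly heatless species may hold half the iron.

She should run magnetometry on a frozen, known volume of the final dispersion, remove the diamagnetic background, and extend the linear high-field fit to zero field. Dividing that intercept by the specific magnetization of similarly sized bare cores gives the magnetic oxide mass. Scaled to the heated volume, this is the proper denominator. Comparing it with the residue, volume for volume, shows how much the draft undersold the cores.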